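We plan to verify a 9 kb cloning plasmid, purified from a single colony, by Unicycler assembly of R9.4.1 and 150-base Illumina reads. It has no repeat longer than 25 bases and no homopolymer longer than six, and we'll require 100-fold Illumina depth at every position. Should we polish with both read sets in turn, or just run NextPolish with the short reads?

A mixture of clones would be the common worry, but starting from one colony makes that unlikely. What could argue for two stages is a region that your more accurate data can't resolve, since a noisier tool earns its place by reaching such regions.

Whole bacterial chromosomes have them. There, medaka before NextPolish can cut several dozen final errors to about six, despite adding thousands along the way, probably because long reads repair repeats that short reads can't tell apart.

Your plasmid offers no such hiding place. Each read is six times the length of the longest repeat, so it can be placed uniquely, and every base will be deeply covered. Medaka would have nothing to fix that Illumina can't. Take your second option, and run NextPolish directly on the Unicycler assembly.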